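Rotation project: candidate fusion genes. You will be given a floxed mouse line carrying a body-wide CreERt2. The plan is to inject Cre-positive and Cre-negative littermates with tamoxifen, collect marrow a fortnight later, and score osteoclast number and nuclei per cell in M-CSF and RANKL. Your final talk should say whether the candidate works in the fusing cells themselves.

Differences in these wells can originate before harvest, possibly in the mouse's environment or in earlier progenitors.

1. Also grow macrophages from uninjected mice of both genotypes, so that the gene is intact at isolation.
2. Give 4-hydroxytamoxifen or vehicle, wash out, and verify deletion before adding RANKL. Treated Cre-negative cells control for the drug.
3. Compare the two routes, because a phenotype shared by both supports an intrinsic role. One confined to injected mice means no detectable role from macrophages onward.
4. If the rotation ends before that comparison, present any difference only as altered osteoclast-forming capacity.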